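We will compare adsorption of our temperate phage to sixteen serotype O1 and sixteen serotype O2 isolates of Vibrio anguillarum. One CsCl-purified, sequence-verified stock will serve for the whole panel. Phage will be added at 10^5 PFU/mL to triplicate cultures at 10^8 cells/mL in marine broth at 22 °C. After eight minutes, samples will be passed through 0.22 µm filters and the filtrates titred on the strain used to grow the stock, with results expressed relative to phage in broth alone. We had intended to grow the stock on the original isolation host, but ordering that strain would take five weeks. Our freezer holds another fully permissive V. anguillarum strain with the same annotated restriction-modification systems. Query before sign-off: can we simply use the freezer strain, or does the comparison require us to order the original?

The propagation host matters only if it changes how the particles bind O1 versus O2 cells, or how I count those left over. DNA modification is my first thought, since matching annotations don't guarantee matching methylation. But restriction acts after injection, and the phage I count never entered a test cell. They return to the strain that made them, and any constant plating inefficiency cancels against the broth control.

Could the freezer strain contribute an induced prophage or select a tail variant? Either would have to make up a sizeable share of the plaques to distort the comparison, and sequence verification argues against that. Carried-over O antigen could block particles, but CsCl removes most debris, and assuming a typical stock of 10^10 PFU/mL, the remainder is diluted 100,000-fold before competing with 10^8 cells/mL.

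With one phage per thousand cells, receptors won't saturate, and eight minutes at 22 °C is well short of typical latent periods, so progeny carrying a test isolate's methylation shouldn't reach the filtrate.

That accounts for the phage I add, but leaves out any the isolates release themselves. If 90% adsorbs, I am counting 10^4 PFU/mL, so a resident phage plaquing on my indicator at a similar titre would make that look like 80%. Spontaneous induction can reach such levels, though I don't know that it does here. The original host would be open to the same risk, so five weeks of waiting wouldn't remove it, whereas 32 extra plates would measure it.

I'm confident the comparison doesn't require the original. I would sign off on the freezer strain for both propagation and titration, and plate a filtrate from each isolate without added phage alongside the assay.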